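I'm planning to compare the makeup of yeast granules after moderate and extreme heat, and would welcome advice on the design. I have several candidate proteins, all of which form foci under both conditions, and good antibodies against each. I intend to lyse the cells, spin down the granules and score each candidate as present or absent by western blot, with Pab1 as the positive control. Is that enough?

Add a crosslinked arm, or your table may mostly record which associations withstand lysis. After moderate heat, a candidate can escape into the supernatant while Pab1 pellets normally, making it look specific to extreme heat.

1. When stress ends, divide all cultures, including an unheated control, and fix aliquots for counting foci.
2. Harvest one portion immediately. Hold the other in 1% formaldehyde in ice water for 1 hour, add glycine to 0.1 M, then harvest and wash. Fixation must precede lysis.
3. Working at 4°C, break the cells, clear for 10 minutes at 2,000 × g, and spin for 10 minutes at 10,000 × g.
4. Heat both fractions in sample buffer at 95°C for 20 minutes, blot, and compare pellet-to-supernatant ratios with the matching unheated control.

Score native enrichment as stable, and foci with enrichment only after fixation as probably labile. A negative native pellet cannot establish absence. This recovery has not been widely validated, so pilot it against your foci counts. If Pyk1 pellets too, ease the fixation and check for intact cells.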